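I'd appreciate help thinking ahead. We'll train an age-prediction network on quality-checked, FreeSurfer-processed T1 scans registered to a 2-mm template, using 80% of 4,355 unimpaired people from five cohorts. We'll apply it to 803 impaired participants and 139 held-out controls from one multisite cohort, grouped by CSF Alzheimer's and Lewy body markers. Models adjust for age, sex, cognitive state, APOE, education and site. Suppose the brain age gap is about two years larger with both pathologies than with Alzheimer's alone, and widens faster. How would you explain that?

Let's follow the signal from tissue to number. Lost synapses and neurons become thinner cortex and wider fluid spaces, and the scanner turns these into intensities, adding its own contrast and distortion. FreeSurfer normalization removes some of that signature. Registration and 2-mm sampling discard overall size and fine detail, but leave much of the atrophy pattern. The network compresses what remains into an age, and we subtract the real one.

Could the surviving scanner signature supply our two years? Individual scanners can shift predictions that much, but the groups would also have to be distributed very differently across them. If scanners differed by three years and group shares differed by twenty percentage points, we would get only 0.6 years before adjustment. Both groups come from one cohort, and we adjust for site. A fixed offset also drops out of each person's slope, so faster widening would need scanner changes that selectively affected the double-positive group. That is unlikely.

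At the subtraction, predictions shrink towards the training mean, making older people look relatively young. Our age adjustment handles most of this, and compression would tend to understate a real difference.

Finally, we attach the CSF labels, which leave behind how much pathology each person has. Double-positive people could carry more tau even at the same cognitive state. That could account for part of the difference, so we should add continuous amyloid and tau measures, though it wouldn't make the atrophy any less real.

We would explain the result as greater and faster neurodegeneration when Lewy body pathology accompanies Alzheimer's. Alpha-synuclein plausibly adds its own synaptic and neuronal injury, and may aggravate tau-related damage, producing structural changes that the network reads as older. The two years measure extra age-like atrophy. Claiming synergy would require an interaction test using the Lewy-only and double-negative groups as well.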